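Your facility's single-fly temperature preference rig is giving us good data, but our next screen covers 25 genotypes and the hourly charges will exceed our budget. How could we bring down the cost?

The biggest saving would probably come from cutting each trial to three minutes and taking one reading, since a lone fly usually settles by then. Twenty flies for each of 25 genotypes would take about 33 to 42 hours with handling, compared with 250 at half an hour each, before controls and cleaning.

Settling time can vary with the rig and genotype, so before booking, rescore your existing recordings at 3, 10 and 20 minutes and use the shortest time at which the result holds. Check slow-moving lines separately, as they may need longer.

To save more, screen about eight flies per genotype, then retest the best four or five with fresh, larger samples. This roughly halves the hours, but will miss some subtle effects. Share controls among genotypes with the same background, and spread each genotype across days at matched times.

If you need long trials, screen in groups of 20 to 30 and confirm hits on our rig. Keep the full half hour for groups, so four independent runs per genotype total about 50 hours. Treat each run as one replicate, and first check that the group assay reproduces a difference you've already measured. That requires borrowing or building a gradient, which can be as simple as an aluminum plate, a cover, two circulating baths and a camera. If you need individual tracks or expect locomotor defects, a ten-lane version is better and offers similar savings.

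Sort and label flies beforehand, too. Send us your budget and the smallest effect you care about, and we can work out which plan fits.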